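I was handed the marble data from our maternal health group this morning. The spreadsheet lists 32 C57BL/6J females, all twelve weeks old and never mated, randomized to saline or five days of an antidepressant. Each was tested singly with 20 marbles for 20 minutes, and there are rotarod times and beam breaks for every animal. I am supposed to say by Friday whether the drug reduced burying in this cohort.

A marble count cannot fall below zero, so the control level limits how much reduction I can see. That becomes a real obstacle with nursing dams tested beside their pups. They bury roughly one marble whether the cage is familiar or new, and the litter has to be removed to make a decrease measurable.

These females have never been mated, however, and each was alone in the cage. Mice like these often bury around half the marbles, so I have no reason to redesign anything.

I will plot the individual counts, subtract the saline mean from the drug mean, and report that difference with a 95% confidence interval and Welch's test. Then I will compare rotarod times and beam breaks between the arms, since a drowsy mouse can also leave marbles uncovered. Lower counts with intact movement would support a reduction that is not simply sedation.

My summary will specify nulliparous females. Lactating animals can respond differently to the same dose, but Friday's question concerns this cohort, and the ordinary comparison answers it.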